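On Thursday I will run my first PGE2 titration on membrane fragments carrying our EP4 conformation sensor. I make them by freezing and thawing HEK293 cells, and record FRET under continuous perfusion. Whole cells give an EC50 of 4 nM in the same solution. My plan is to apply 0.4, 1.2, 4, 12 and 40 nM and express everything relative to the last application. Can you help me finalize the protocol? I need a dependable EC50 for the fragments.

Design the run around an EC50 of roughly 40 to 120 nM. EP4, like several prostanoid receptors, often binds ligands less tightly once the cell is disrupted. The cause is unknown, but because affinity itself changes, an unamplified sensor in the same solution is still affected. Your 40 nM application might produce just 25% to 50% of the full response, and scaling to it would make PGE2 look too potent.

1. Replace your series with 1.2, 4, 12, 40, 120, 400, 1,200 and 4,000 nM. This is the most important change. The top reaches about 97% of maximum after a 30-fold shift, while the bottom still brackets 4 nM.
2. If you can spare a sample, first perfuse 40 nM and then a saturating dose, such as 10 µM. Call the ratio of the first response to the second f. For a Hill slope of one, EC50 = 40 nM × (1 − f)/f. A ratio of 0.91 means no change, 0.50 means 40 nM and 0.25 means 120 nM. Adjust the series to suit.
3. Record whole cells on Thursday too, and verify saturation separately in cells and fragments before scaling either curve.
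4. Look at the unprocessed FRET baselines and response sizes. A sensor that hardly moves may already be active, in which case extra PGE2 may achieve nothing.
5. Wash out the agonist and fit an exponential to the recovery in each preparation. Faster washout from fragments supports lower affinity. Antagonist Schild plots offer another test.
6. Report the two EC50 values separately, stating how each sample was prepared.

Treat 40 to 120 nM as a planning estimate. It derives from a single laboratory, and other groups' experience varies, so check it against the ratio you actually obtain.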